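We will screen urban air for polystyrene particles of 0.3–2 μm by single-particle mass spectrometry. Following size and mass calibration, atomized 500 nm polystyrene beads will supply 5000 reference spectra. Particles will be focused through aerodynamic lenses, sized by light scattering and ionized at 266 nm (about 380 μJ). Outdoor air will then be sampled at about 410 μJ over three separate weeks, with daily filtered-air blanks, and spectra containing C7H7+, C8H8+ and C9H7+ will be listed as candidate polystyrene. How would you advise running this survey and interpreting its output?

The reference spectra come from one bead size, whereas the survey spans 0.3–2 μm, so it is worth asking whether other sizes would give the same ions. Size affects how much material is ablated, and hence total signal and relative peak heights. To defeat this screen, however, it would have to remove a marker altogether. C7H7+, C8H8+ and C9H7+ arise from the styrene chain, which is the same at every diameter, and even a 0.3 μm particle contains roughly 80 million repeat units that absorb at 266 nm. A rule based on their presence should carry across this range, and the roughly 8% rise in pulse energy is also unlikely to upset it. The 500 nm standard is adequate.

I would run the survey as planned. Use the 5000 reference spectra to fix peak thresholds and determine the fraction of beads that pass, flush the inlet before outdoor sampling, and check the daily blanks for carryover. Keep each candidate's full spectrum, aerodynamic diameter and detection time.

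For each week, report the number of candidates and their share of all particles yielding spectra, by size bin. Polystyrene particles that give good spectra should generally appear on the list. Keep the label “candidate” as you propose, since other aromatic material, including combustion aerosol, can yield these ions and may supply most matches. The output is a shortlist of spectra and sampling periods for confirmatory analysis, which is what a screen should provide.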